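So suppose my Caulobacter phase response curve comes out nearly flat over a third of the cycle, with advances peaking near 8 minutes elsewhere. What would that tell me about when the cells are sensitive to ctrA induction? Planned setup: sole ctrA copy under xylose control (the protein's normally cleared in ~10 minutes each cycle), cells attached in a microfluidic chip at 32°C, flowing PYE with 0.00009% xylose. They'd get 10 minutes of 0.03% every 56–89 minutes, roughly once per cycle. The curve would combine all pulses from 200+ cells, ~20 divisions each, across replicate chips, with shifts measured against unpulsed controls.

It would tell you that division timing is largely insensitive to this dose of induction for about a third of the cycle, and that there is a separate window in which extra ctrA expression brings division forward. An 8-minute advance is roughly a tenth of a cycle, so that is a modest but clear push.

With a pulse nearly every cycle, I did wonder whether each response might depend on the previous pulse, which would make pooling misleading. For that to matter, something beyond the phase shift itself would have to persist until the next one. But you have 46–79 minutes between pulses, the flow removes xylose quickly, bacterial transcripts typically last minutes, and the cell clears CtrA in about 10 minutes each cycle. Little should be left to accumulate. An earlier pulse mainly changes the phase at which the next arrives, and plotting against phase already accounts for that, so pooling is reasonable.

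The flat stretch would fit a period when extra CtrA is either degraded rapidly or already plentiful, while the peak would fit a period when its accumulation limits progress towards division. Your phase axis marks xylose delivery, so the protein acts slightly later, and the 10-minute pulse blurs the window's edges by about that much. With roughly 4,000 cycles and unpulsed controls, you should readily distinguish the flat region from the peak.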